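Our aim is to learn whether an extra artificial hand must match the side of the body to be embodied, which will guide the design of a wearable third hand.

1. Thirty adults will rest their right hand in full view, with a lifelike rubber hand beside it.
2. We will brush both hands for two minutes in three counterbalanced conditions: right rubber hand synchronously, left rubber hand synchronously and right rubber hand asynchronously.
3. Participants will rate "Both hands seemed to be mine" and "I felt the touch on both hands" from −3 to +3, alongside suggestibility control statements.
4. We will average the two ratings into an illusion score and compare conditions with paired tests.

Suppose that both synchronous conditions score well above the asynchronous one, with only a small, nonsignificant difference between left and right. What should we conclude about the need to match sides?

The conclusion would rest on a difference that was not found, so I want to know how large a difference could go unnoticed. If each person's left versus right difference has a standard deviation of about 1.5 points, which is only a plausible guess, thirty people give a 95% interval of a little over half a point either way. That would be reasonably informative if the score measured ownership alone.

But only one of the two statements asks about ownership. The other asks where touch was felt, and watching a brush move in time with a felt stroke could draw the sensation toward a hand that never seems one's own. A left hand might therefore keep the touch rating while losing ownership. A full point lost on ownership, with touch unchanged, becomes half a point in the average, which this sample would miss more than half the time. That same point could take the typical answer from mild agreement to neutrality. Averaging would help by reducing noise if both items moved together, but whether they do for a wrong-sided hand is part of what is being tested.

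The large advantage over asynchronous brushing does not settle it. A three-point rise in touch alone would lift the score by 1.5 points with no ownership at all. Scores can also rise substantially while remaining below zero, meaning that participants merely disagree less.

I am less worried about order, which is counterbalanced, or general agreeableness, which the control statements should reveal. The missing asynchronous left condition limits what can be said about the size of the synchrony effect for that hand, but it does not prevent a direct comparison of the two synchronous conditions.

I would conclude that synchronous brushing produces similar combined ratings with either hand, and that the need to match sides remains unresolved. I am confident about that limit, though I cannot tell whether the two items will actually diverge. Before letting the result guide the wearable, I would analyze the ownership item separately, treating side as dispensable only if the left hand draws positive agreement and the interval for its difference from the right excludes a loss chosen beforehand as important.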